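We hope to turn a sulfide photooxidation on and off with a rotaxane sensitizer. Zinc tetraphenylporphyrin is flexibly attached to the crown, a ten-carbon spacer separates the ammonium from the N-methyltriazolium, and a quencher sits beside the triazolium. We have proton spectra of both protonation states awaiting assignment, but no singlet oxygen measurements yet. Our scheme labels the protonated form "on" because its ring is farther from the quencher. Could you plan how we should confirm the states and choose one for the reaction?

Reading distances from that scheme could swap your "on" and "off" labels. The protonated dication is probably the more compact form, with its porphyrin folded near the vacant triazolium and hence the quencher. Base moves the ring toward the quencher but loosens the fold, so singlet oxygen production can rise.

Begin by confirming ring position. Deprotonation should shift the triazolium C–H by about +1.5 ppm, the neighboring CH₂ by +0.7 ppm and the ammonium's flanking CH₂ groups by −1.2 ppm.

Next, examine the N–CH₃. Expect it roughly 0.6 ppm downfield after base, consistent with lost porphyrin shielding, and do not reject the sample for that. A porphyrin-free analogue should move upfield.

Then treat the deprotonated form as the provisional "on" state, and measure singlet oxygen yields for both forms at matched absorbance in your reaction solvent. This measurement should decide, because the folding model comes mainly from calculations. Keep your long spacer for now, since a very short one can leave both states quenched.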